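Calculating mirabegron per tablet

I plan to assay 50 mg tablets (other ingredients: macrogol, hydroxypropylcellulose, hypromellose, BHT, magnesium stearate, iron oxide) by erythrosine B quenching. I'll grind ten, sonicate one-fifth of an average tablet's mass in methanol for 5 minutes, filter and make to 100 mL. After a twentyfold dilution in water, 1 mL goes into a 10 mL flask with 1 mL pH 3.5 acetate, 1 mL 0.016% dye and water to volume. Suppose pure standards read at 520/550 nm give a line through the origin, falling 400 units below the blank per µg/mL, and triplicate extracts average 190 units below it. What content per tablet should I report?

The signal here is fluorescence lost when protonated mirabegron pairs with anionic erythrosine B, so I need to ask whether a tablet without drug would also read below the blank.

None of the listed excipients is an amine or an organic cation. Iron oxide is insoluble and filtered out, magnesium stearate contributes very little, and BHT is a neutral trace ingredient that does not absorb at these wavelengths. Macrogol and the celluloses could partly dissolve and associate with the dye, but the overall dilution leaves only roughly 2 µg/mL, assuming a tablet of about 250 mg. Shifting the result by 5% would take nearly 10 units of signal, which seems unlikely from so little neutral polymer. Methanol ends up at just 0.5%. I would expect a placebo to read essentially as the blank.

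I also wonder whether the polymer matrix could hold back drug. That matters for intact tablets swelling in water, but grinding and sonicating in methanol, which readily dissolves this amount of mirabegron, should leave little behind.

The measured concentration is therefore 190/400, or 0.475 µg/mL. Undoing the tenfold and twentyfold dilutions gives 95 µg/mL in the extract, or 9.5 mg in 100 mL. That came from one-fifth of an average tablet, so I would report 47.5 mg of mirabegron per tablet, which is 95% of the label claim.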